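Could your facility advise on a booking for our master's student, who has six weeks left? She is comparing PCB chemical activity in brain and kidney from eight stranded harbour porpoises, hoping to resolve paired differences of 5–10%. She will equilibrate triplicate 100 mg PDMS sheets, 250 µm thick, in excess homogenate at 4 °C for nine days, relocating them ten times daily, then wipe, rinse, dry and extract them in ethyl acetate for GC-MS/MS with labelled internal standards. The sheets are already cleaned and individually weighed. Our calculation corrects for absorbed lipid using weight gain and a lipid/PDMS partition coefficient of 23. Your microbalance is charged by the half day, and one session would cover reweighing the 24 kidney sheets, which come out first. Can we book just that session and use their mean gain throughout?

I first want to know whether the lipid correction is large enough to matter. With a partition coefficient of 23, each 0.1 mg of absorbed lipid holds as much PCB as 2.3 mg of PDMS, adding 2.3% to a sheet's capacity. A difference in gain between tissues of only about 0.2 to 0.4 mg would therefore span roughly the 5 to 10% she hopes to resolve.

Can kidney stand in for brain? The sheets have the same dimensions, temperature and handling, but they sit in different material. Brain is richer in lipid, particularly cholesterol and membrane lipids, and may leave a different residue after wiping. I might argue that PDMS saturates with lipid in either tissue, but uptake can depend on lipid composition, and nothing here establishes equal gains. I cannot even be sure which tissue would give more.

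Would the design absorb the error? Applying one mean gain to sheets of the same mass scales both tissues by the same factor, so their ratio is effectively uncorrected. Pairing and triplicates reduce scatter but leave a consistent tissue bias intact. Labelled standards correct for analytical losses, and cannot tell PCB held in lipid from PCB held in polymer. Longer equilibration would not remove that contribution either.

Nor can she safely postpone the decision until she sees the results, because ethyl acetate extracts the lipid along with the PCBs. The gains may turn out to match, but I am confident that kidney weights alone cannot show it, and an extra half day is small against six weeks.

I would book two sessions, one for each tissue, and have her reweigh all 48 sheets after drying and before extraction, correcting each with its own gain.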